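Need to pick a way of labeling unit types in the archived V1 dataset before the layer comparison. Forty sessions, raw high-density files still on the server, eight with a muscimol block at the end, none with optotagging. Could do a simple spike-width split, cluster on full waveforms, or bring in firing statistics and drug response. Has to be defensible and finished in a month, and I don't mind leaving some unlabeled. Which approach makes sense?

I'd use a spike-width split with an unlabeled middle band, after removing likely axonal and other nonsomatic units. It's standard, easy to defend and comfortably fits a month. Call the groups narrow-spiking and broad-spiking, since without optotagging you can't confirm cell type, and the broad group will include some interneurons.

Start by re-extracting mean waveforms from the raw files, using about 500 spikes per unit and identical filtering throughout. Use only pre-drug data. Apply uniform quality criteria, such as estimated refractory contamination below 10%, amplitude cutoff below 0.1 and presence ratio above 0.9. Set aside positive-dominant and strongly triphasic waveforms, because thalamic axons can pass for narrow-spiking cells and inflate that group in layer 4. For small, narrow units, also average thousands of spikes across all channels, and set aside those with a faint second peak lasting over 1 ms and spanning many channels, which suggests a thalamic axon.

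Then upsample and measure trough-to-peak time on the largest channel. The dip usually falls near 0.4 ms, so below 0.35 and above 0.45 ms are reasonable starting limits, but adjust them to your pooled histogram. Alternatively, fit two Gaussians and label only units with at least 90% membership probability. Fix the rule before looking at the layer results.

Keep firing statistics out of the labels, since comparing firing afterward would be circular. Use the eight muscimol sessions as a check on your exclusions. Both excitatory and inhibitory cortical cells should go quiet, so units that keep firing among silenced neighbors are candidate afferent axons, even at roughly a fifth of their baseline rate, since muscimol can suppress thalamic axons too. If many passed your waveform screen, tighten it across all forty sessions. Neither the second peak nor residual firing is reliable in every preparation, so check that they agree in your data and leave conflicting units unlabeled. Confirming thalamic origin would take thalamic silencing.

Full-waveform clustering is worthwhile if the width histogram has no clear dip or you need finer classes, but the clusters are harder to interpret and can reflect electrode position.

Allow a week for extraction, one for labeling and checks, and two for the comparison, with sessions nested within animals. Report the unlabeled fraction by layer, and show that your conclusion survives shifting the boundaries by 0.05 ms.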